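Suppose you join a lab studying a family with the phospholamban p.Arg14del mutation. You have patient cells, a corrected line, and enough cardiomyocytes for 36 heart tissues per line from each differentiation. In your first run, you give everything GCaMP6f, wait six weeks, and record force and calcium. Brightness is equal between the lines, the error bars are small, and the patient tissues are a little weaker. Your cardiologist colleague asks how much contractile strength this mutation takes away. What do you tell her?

Every one of those forces came from muscle that spent six weeks with an extra Ca²⁺ buffer inside it. GCaMP binds calcium whether or not you are imaging. That can weaken healthy tissue and partly treat diseased tissue, closing the gap from both sides. You could lose half the deficit or more. So tell her that your estimate is conditional on the sensor and may be much too small.

Then grow sensor-free tissues. Split each line into twelve untransduced, twelve empty-vector and twelve sensor tissues, match the viral doses, and repeat across independent batches. Measure post deflection at the same age, pacing rate and external calcium. In each arm, divide mean mutant force by mean control force and call that R. One minus R in the untransduced arm is the number she wants.

Next, compare empty-vector with untransduced tissues to see what transduction does. Divide the sensor R by the empty-vector R, and read a value above one as masking. Its confidence interval comes from the genotype-by-vector interaction on log force, accounting for batch. Look at absolute forces too. Did the mutants improve, or did the controls decline?

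Record calcium in the sensor arm, remembering that it may be rescued. Cross-check sensor-free cells with Fura-2, which also buffers, but only briefly. Include time to 80% decay, since amplitude and the decay constant can miss a difference.

If you see rescue, try an unrelated buffer such as parvalbumin and verify its localization, because it may collect in the nucleus. Check phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts. These stress markers can improve without force or oxidative damage following.

Finally, the evidence comes from one patient background, and the local calcium mechanism is inferred. Your line could show no bias or the opposite one. Pool or drop the extra arms only when your own interval excludes meaningful distortion.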